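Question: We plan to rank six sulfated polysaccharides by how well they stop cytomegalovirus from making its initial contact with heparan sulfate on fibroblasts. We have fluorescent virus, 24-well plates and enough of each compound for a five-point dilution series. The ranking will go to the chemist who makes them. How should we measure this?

Best answer: You will be measuring the opening step of a longer process, which misleads when that step is used to vouch for later ones. With this virus, an inhibitor can leave binding on ice untouched yet halve the particles retained at 37°C, possibly because the cold assay mostly reports tethering and misses firmer receptor binding.

Your ranking, however, concerns tethering itself. No later step enters the claim, so the standard cold assay suits it.

Preincubate virus with each dilution, bind it to chilled cells for 60–90 minutes on ice, then wash and fix. Include buffer alone, and heparin as a positive control. Count particles per cell, and rank the compounds by the concentration that halves binding.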